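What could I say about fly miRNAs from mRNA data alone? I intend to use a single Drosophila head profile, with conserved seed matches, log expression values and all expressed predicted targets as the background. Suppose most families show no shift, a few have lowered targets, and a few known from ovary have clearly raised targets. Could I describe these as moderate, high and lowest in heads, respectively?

Best answer: Your labels assume that a measure of suppression stays informative on both sides of its midpoint. But the middle of a distribution needn't mean a moderate dose. It may already correspond to no measurable suppression, in which case whatever lies above it is probably there for other reasons.

In your heads, many unshifted families could be barely expressed. Calling them moderate would overstate their levels, and calling the raised ones lowest would create a distinction that may not exist. The ovary connection doesn't rescue this, since miRNAs typical of other tissues can sit in the unshifted group too.

In mouse and human tissue, the inference works in one direction only. Lowered targets suggest abundance, whereas families with raised targets aren't detectably rarer than unshifted ones. Their targets tend to carry longer, GC-poorer 3′UTRs, so gene properties may contribute to the rise. I'd suspect the same asymmetry in flies, but it needs checking.

For now, report two categories, "candidate active" and "no detected repression". Compare 3′UTR length and GC content across your original three groups, then get small-RNA measurements from heads and test each shifted group against the unshifted one. An overall correlation could come entirely from the lowered families, so use "lowest" only if the raised-versus-unshifted comparison supports it.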